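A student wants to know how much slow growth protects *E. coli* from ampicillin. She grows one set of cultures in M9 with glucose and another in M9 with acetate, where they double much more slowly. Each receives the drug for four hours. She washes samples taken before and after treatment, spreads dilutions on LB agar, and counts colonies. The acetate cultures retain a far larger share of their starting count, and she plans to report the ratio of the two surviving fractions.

These cells go straight from a β-lactam in minimal medium onto rich agar. Wall-damaged survivors can die in that transfer although they would recover in liquid. Fast cultures may be undercounted some fiftyfold while slow ones are barely affected, so the ratio can greatly exaggerate protection.

Count by most probable number (MPN) instead. Resuspend washed cells to their original volume in their own treatment medium, without drug. Make at least three tenfold dilution series in that medium, extending to wells that stay sterile. Incubate, limiting evaporation, until no more wells turn turbid, allowing for lag plus about 28 doublings. Read the density from an MPN table and divide by a pretreatment MPN. Three wells per dilution give roughly fivefold uncertainty either way, so modest effects need more wells and independent cultures.

Plate the same suspensions too. If the MPN-to-colony ratio differs between glucose and acetate, calculate protection from MPN. The size of the loss is known from only one strain and drug, so measure it in each condition instead of applying a correction factor.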